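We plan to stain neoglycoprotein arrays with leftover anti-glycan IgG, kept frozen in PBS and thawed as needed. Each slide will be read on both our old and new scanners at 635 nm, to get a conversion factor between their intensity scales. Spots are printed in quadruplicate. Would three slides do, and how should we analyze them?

Unprotected frozen antibody on a glycan array would ordinarily give me pause. Freezing can add binding, probably through aggregation or partial unfolding, and the resulting spots can look specific even when SEC is clean. That misleads anyone who infers from a spot what the antibody recognizes.

You are only comparing two readings of the same dye. Your stock may well produce spurious spots, but both scanners will see them, and they are as useful as any others.

Use the antibody as it is. Three slides are a reasonable start. Alternate which scanner goes first, exclude saturated spots, plot the paired background-subtracted intensities, and check that the slope agrees across slides.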